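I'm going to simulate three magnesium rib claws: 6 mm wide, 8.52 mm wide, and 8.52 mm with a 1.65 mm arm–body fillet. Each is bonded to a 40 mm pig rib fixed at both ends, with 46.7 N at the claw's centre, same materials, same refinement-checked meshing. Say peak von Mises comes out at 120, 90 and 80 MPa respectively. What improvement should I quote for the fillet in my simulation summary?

The three models form two successive comparisons. Widening the claw from 6 to 8.52 mm lowers peak stress from 120 to 90 MPa, a reduction of 25%. Adding the fillet at the same width lowers it from 90 to 80 MPa, a reduction of 10/90, or 11.1%. The full drop from 120 to 80 MPa is 33.3%, but that includes both changes and cannot be credited to the fillet alone.

One possible concern is that a perfectly sharp internal corner, or the edge of a bonded contact, can produce a stress singularity. The peak would then keep climbing as the mesh was refined, making any percentage depend on element size. A drift of several MPa would matter against a 10 MPa difference. However, the meshing has been checked by refinement, which would expose this behaviour in the reported peaks, so there is no good reason to discount them.

The bonded interface and fixed rib ends are also idealisations that affect absolute stress. They are shared by all three models, along with the load and materials, so the comparison is fair for this load case. In a linear elastic analysis, changing the load magnitude would scale the stresses together and leave the percentages unchanged.

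The figure to quote for the fillet is about 11%. Suitable wording would be: “Adding a 1.65 mm arm–body fillet to the 8.52 mm claw reduced simulated peak von Mises stress from 90 to 80 MPa (11%) under a 46.7 N central load. Widening and filleting together reduced it by 33% relative to the 6 mm design.” This describes a reduction in simulated peak stress, and should not be presented as an equal gain in fixation strength or fatigue life.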